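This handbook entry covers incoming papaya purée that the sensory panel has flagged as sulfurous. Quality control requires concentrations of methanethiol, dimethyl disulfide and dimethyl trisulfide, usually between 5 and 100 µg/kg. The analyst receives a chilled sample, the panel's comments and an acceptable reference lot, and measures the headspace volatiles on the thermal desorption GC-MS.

1. Select a thin-film SPME device and one glass-jacketed PDMS stir bar. Steel-cored probes, including carbon-coated versions, can lose methanethiol altogether and may overstate polysulfides.
2. Suspend both over 3 g of purée with internal standard in a capped 20 mL vial, combining surface area with capacity.
3. Hold unstirred for 150 minutes at 40 °C, because cooler extraction recovers less.
4. Desorb both together to pool their catch.
5. Verify locally, since findings differ between laboratories. Spike reference purée with 10 µg/kg methanethiol alone. Confirm detection, and watch for polysulfide increases indicating conversion.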